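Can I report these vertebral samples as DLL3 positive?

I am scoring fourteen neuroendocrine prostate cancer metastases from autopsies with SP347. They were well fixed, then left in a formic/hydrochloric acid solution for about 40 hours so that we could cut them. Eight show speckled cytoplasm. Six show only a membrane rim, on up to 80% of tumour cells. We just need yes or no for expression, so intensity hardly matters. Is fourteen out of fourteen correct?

Slides like yours reflect both the tumour's protein and what processing did to the tissue. Cells that express DLL3 typically give granular cytoplasmic staining. A day or two in strong acid weakens that signal, but it can also give nonexpressing cells a membranous rim with SP347, despite good fixation. Even a yes-or-no answer can therefore be falsely positive.

Report eight positive and six "indeterminate, possible decalcification artefact". Staining in 80% of cells does not rescue a membranous-only result. Do not mark those six negative, since the acid could have removed genuine expression.

Next, look through the autopsy material for tumour that escaped decalcification, ideally soft tissue extending from the same vertebrae, and stain fresh sections. Tumour decalcified by a validated gentle process would also do. Another section from the existing block will settle nothing.

The artefact is known from sparse cell-line work, so nobody can tell you how many of your six are false. You can test your bath by comparing replicate known-negative material after 40 hours in it with matched formalin-only material.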